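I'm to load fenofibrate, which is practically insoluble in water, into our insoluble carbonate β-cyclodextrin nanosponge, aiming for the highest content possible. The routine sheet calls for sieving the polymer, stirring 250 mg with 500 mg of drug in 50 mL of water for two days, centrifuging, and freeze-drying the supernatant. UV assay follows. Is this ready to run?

That generous excess of drug is mostly nominal, since hardly any will dissolve. A solid host probably draws only on what is in solution, so adding more powder to a saturated liquid won't feed it any better.

My sponge would sit in almost drug-free water, and whatever loaded polymer pelleted would go in the bin. I suspect I'd record a low value and mistake it for the carrier's limit.

So it isn't ready. Nanosponges soaked in concentrated ethanol solution and filtered can carry about tenfold more, though I can't assume that figure for fenofibrate. After checking that the polymer stays an unsticky solid in absolute ethanol, I'll dissolve the 500 mg completely in 50 mL, add the 250 mg of carrier, and stir for 48 hours in the dark. I'll filter and dry for three days at 25 °C. Parallel flasks in water and 50% ethanol, cleared of undissolved drug before the carrier goes in and then recovered the same way, should show which solvent loads best.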